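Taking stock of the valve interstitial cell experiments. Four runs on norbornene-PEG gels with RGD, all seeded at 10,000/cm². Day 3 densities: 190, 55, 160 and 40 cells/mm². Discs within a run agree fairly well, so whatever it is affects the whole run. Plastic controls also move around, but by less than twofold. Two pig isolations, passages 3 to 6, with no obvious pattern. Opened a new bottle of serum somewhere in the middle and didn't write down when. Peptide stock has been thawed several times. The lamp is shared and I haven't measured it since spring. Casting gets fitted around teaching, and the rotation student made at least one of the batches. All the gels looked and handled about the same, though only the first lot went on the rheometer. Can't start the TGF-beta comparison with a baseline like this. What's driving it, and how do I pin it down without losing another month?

My best bet is gel preparation varying between casts, though four runs can't identify the step. You seeded 100 cells/mm², so the bad runs involve poor attachment or cell loss. If those numbers are in order, the rebound argues against the serum switch or steady reagent decay alone.

I'd consider these causes, in order:

1. Washing may vary with your teaching schedule, leaving initiator, unbound polymer or free RGD, which blocks attachment, in gels seeded soon after casting. Check your casting and seeding dates, and standardise on 48 hours to start with, using several PBS changes and ending in medium.
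2. RGD incorporation may vary through pipetting or thiol oxidation, which handling wouldn't reveal. Check the stock with Ellman's reagent, make single-use aliquots and use one written recipe, typically with 2 mM RGD.
3. Cure may vary with lamp position or warm-up. Measure irradiance at the sample, fix the distance and time, and put a disc from each cast on the rheometer.
4. Cells and serum probably explain the smaller swings on plastic, which gels can amplify. Use one serum lot and passages 3 to 4.

You can separate these in about a week. Cast gels with old and fresh peptide at a measured light dose, staggered so that each has a 48-hour wash group and a briefly rinsed group. Seed three discs per group, plus plastic, from one suspension. Include any leftover discs, and count at 4 hours, 24 hours and day 3, with a live/dead stain on spares.

If only rinsed discs fail, it's washing, and if only old peptide fails, it's the stock. If everything works, cure, mixing or the cells are likelier, so have the student cast alongside you and test both isolations. If all the gels fail, check the modulus and norbornene stoichiometry. Residues may take more than 48 hours to diffuse out, so keep a few discs soaking for several days with daily changes, and try those if the washed group still does poorly.

Start TGF-beta once two independent casts agree. Keep treated and control discs within each cast, and set a minimum day 1 density before dosing, since density itself affects activation.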